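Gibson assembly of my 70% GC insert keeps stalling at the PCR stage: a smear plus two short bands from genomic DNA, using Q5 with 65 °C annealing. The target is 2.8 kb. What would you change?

I would add the Q5 High GC Enhancer at 1× and raise the annealing temperature. A smear with short bands suggests mispriming, with easy products outcompeting a target that melts poorly. Run a gradient from 66 to 72 °C, guided by the NEB calculator using only the annealing portions of your primers. If you have no enhancer, try 3 to 5% DMSO and start the gradient a few degrees lower.

For 25 µL, use about 5 to 10 ng of bacterial genomic DNA, 0.5 µM of each primer and 200 µM dNTPs. Denature at 98 °C for 3 minutes, then run 30 cycles of 98 °C for 15 seconds, annealing for 20 seconds and 72 °C for 2 minutes. Use hot start Q5, or assemble on ice and load a preheated block. Include a tenfold template dilution, since excess DNA also causes smearing, and a no-template control. Short bands in that control mean primer dimers or contamination.

If the same bands persist only with template, suspect the primers. Check their 3′ ends against the genome for secondary sites, and remember that Gibson tails can encourage mispriming. The most dependable fix is to amplify with untailed primers sitting just outside the target, gel purify, and add the overlaps in 15 to 20 cycles from about 1 ng of that product. This also works for rescuing a faint band of the right size.

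Should there still be nothing at 2.8 kb, check that the genomic DNA is intact and try PrimeSTAR GXL or KOD Xtreme, both good on GC-rich templates. You can also split the insert into two or three pieces with 25 to 30 bp overlaps, which Gibson will join in the same reaction. Put those junctions in the least GC-rich stretches, away from hairpins.

Gel purify the final product if any short bands remain, because they can carry both overlaps and will assemble more readily than your insert.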